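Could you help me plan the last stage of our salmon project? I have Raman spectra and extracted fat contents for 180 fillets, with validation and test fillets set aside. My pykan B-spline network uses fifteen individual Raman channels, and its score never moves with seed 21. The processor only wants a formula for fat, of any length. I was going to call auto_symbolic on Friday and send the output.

That call can return a good formula once and a useless one on an identical rerun, despite your steady score. Individual channels also tend to convert poorly. Since length is unimportant, I would avoid conversion.

Retrain with Chebyshev, power or Gaussian radial edges, so the network already is a formula. Pick the basis by cross-validation and set the seed before initialising weights. Scale channels to [−1, 1] from training ranges, clipping and flagging anything beyond. Expect similar accuracy, but evidence is limited, so compare on your validation fillets before testing.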